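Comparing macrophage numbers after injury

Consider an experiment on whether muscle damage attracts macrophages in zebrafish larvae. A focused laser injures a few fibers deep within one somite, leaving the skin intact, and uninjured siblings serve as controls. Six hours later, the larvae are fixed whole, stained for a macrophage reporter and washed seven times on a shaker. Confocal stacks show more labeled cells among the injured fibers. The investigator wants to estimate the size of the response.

Count the macrophages in the existing stacks and compare the groups directly. Conceal the treatment labels, place a box of equal volume over the same somite in each larva, and confirm that staining reaches its full depth. Count each cell body once. With the larva as the unit and clutch as a blocking factor, report the difference in mean count and its confidence interval.

More preparation is needed when immune cells cling to an exposed surface, as hemocytes do on dissected fly imaginal discs. Washing then selects the population being counted. With none, loosely attached cells obscure the comparison. About three or four gentle 10-minute washes can expose a difference in retention, whereas forceful washing can abolish it. Findings differ among laboratories, so readers working on discs should verify this by counting after successive washes.

These macrophages, however, are fixed among muscle fibers under intact skin. The seven washes remove unbound antibody and leave the cells where they were. No calibration of cell loss is needed, and the higher count can be read as accumulation at the injury.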